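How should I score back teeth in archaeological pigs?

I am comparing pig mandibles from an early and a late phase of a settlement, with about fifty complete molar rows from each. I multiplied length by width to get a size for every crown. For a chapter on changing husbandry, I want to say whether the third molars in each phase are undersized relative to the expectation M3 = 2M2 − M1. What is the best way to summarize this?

The usual approach is to subtract predicted from observed area and call a negative result undersized, but that sign may flip if you use length. A long, slender third molar behind a broad second can fall below expectation in area while exceeding it in length. Although the model was framed for area, length is also defensible, and neither has been shown to be better.

Go back to your raw measurements and analyze both for exactly the same mandibles. Compute D = (M3 − 2M2 + M1)/M1 per pig from lengths, and again from areas. Within each phase, bootstrap the pigs for a 95% interval on each mean. Your table will have four intervals, each labeled by phase and measure.

Reserve plain "undersized" for a phase whose two intervals are both below zero. Where the measures differ, give each finding by name, and compare second-to-first and third-to-first width ratios, since crown shape may explain the difference. Evidence for such flips is thin, so let this comparison tell you whether your pigs show one.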